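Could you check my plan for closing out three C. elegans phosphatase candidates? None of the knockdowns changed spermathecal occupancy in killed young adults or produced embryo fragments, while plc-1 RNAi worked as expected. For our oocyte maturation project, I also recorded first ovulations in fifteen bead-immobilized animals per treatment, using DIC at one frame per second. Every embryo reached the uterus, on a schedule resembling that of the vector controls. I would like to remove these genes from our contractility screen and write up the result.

You can remove them. The time to hesitate is when the only evidence comes from worms that moved freely until they were killed. Their occupancy can be normal even though most transits would fail under immobilization, possibly because body wall contractions assist a weak spermatheca. Your maturation recordings already show embryos passing through in immobilized animals, so crawling cannot account for their success. The existing data are enough for the write-up.

1. Tabulate occupancy for each knockdown beside empty vector and plc-1, and state that you saw no fragments.

2. Tabulate the recordings as successful transits out of all transits filmed. State that no embryo stayed behind a closed valve, returned to the gonad arm, or remained despite an open valve. Include the controls, whose success shows that the mounting was suitable.

3. Put numbers on the timings. Entry runs from the start of entry to distal neck closure, dwell from neck closure to valve opening, and exit from valve opening to closure behind the embryo. Present each beside the control values.

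4. State your sensitivity. If a fraction p of transits fail, the chance of seeing no failures in n animals is (1 − p)^n. With fifteen animals, you would miss a 30% failure rate about 0.5% of the time, and a 10% rate about 21% of the time. Frequent failure is therefore very unlikely, although rare failure remains possible.

5. Report the failure comparison. Fisher's exact test is the usual choice, but with no failures in either group there is no difference for it to detect.

6. Drop the three genes, recording that neither assay showed a defect under these RNAi conditions. Keep that qualification because knockdown may be incomplete, and a working plc-1 control does not establish how far each phosphatase was depleted.

Your next microscope session can go to other candidates.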